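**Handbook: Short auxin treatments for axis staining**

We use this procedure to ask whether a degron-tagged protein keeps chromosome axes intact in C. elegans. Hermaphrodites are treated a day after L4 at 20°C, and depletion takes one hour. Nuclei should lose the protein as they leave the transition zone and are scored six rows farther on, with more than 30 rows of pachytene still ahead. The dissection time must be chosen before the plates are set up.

The usual choice is to allow one hour per row, and it works for this assay.

1. **Confirm the position of the path.** Count back from the end of pachytene in age-matched gonads. Nuclei slow to about 0.8 rows per hour with 20 rows left and 0.57 with 12 left, so journeys there take about 1.5 times the usual estimate and need regional rates. Our nuclei are scored well before that stretch.

2. **Allow six hours for six rows.** Early nuclei move at roughly 1.2 rows per hour, so the simple rule puts them within about a row of the target. No slowdown correction is needed.

3. **Add one hour and dissect at seven hours.** Nuclei keep moving while the protein is being degraded.

4. **Keep to that time.** Stretching the exposure by half would mean scoring nuclei that lost the protein several rows earlier than intended.

5. **Stain untreated siblings alongside.** They provide the reference for axis appearance and zone lengths. If depletion alters meiotic progression, the rate needs remeasuring.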